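In intact lenses from young mice, about four weeks old, cultured for 24 hours without serum, equatorial fibers lose their hexagonal bases and grow extra protrusions. Just 1 ng/mL FGF2 suppresses these protrusions, while 5–25 ng/mL suppresses them further and packs the tips more tightly. If you study fiber shape or actin, omitting FGF2 or borrowing the roughly 100 ng/mL used for explants risks distorted controls.

The extra protrusions depend on Rac. FGF2 possibly lowers Rac activity, although it could instead ease culture stress or crowd the tips through growth.

Add 1 ng/mL FGF2, which keeps the youngest fibers near normal and supports elongation. One workable medium is M199 with 0.1% BSA. This dose also suppresses protrusions in slightly older fibers that normally have them. When testing whether a drug reduces protrusions, include drug and vehicle groups without FGF2 so that it cannot mask the effect.

Stain cultured controls with phalloidin alongside freshly fixed lenses, and compare them zone by zone. In fresh lenses, the youngest fibers, still anchored at the equatorial fulcrum, have smooth hexagonal bases. Posterior lamellipodia begin in fibers that have just detached. If spikes persist among the hexagons, first try fresh FGF2 stock or a higher dose. If you need the normal lamellipodia and they are missing, try a lower dose.

Keep inhibitors below their toxic concentrations in your medium. Workable doses are 40 µM nitro-blebbistatin, 50 µM Y27632 or 100 µM NSC23766. With 1 ng/mL FGF2, fibers may look abnormal at 50, 100 and 200 µM, respectively, though these limits are loosely defined. Match the control's solvent, such as 0.2% DMSO for nitro-blebbistatin and water for the other two. Expect nitro-blebbistatin and Y27632 to shorten young fibers and shift their nuclei apically, whereas the Rac inhibitor NSC23766 does neither.

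FGF-free medium is still adequate when fibers only need to keep roughly their existing height for a day. Lenses examined straight after dissection need no FGF2, and differentiating epithelial explants still takes high doses.

The right dose is not established for other ages, other species or longer cultures. For those, compare 0, 1 and 5 ng/mL in a few lenses, score both zones blind, and keep the lowest dose that best matches fresh lenses. For daylong work on fiber shape in young mouse lenses, start with 1 ng/mL FGF2.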